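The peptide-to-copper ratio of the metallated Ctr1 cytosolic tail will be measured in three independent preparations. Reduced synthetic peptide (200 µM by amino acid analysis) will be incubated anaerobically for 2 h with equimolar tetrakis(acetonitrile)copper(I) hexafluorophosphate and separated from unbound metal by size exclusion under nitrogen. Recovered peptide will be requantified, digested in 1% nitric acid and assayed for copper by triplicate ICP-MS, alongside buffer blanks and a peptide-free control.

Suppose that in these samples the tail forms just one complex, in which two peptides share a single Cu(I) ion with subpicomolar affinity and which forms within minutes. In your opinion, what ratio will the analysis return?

The mixture starts with 200 µM peptide and 200 µM Cu(I). The first concern is whether one equivalent is enough to load the peptide fully. A complex of two peptides and one copper needs only 100 µM metal, so the supply is twice the requirement. With such tight binding, complete within minutes, the incubation should end with about 100 µM complex, 100 µM surplus copper and almost no free peptide. More than half of the copper would have to become unavailable before binding for underloading to matter, which is unlikely with a fresh Cu(I) stock under anaerobic conditions. Those conditions also keep the peptide reduced.

The surplus copper could remain as soluble acetonitrile or buffer complexes, disproportionate, precipitate or stick to the resin. It cannot form a second peptide complex under the stated assumption. Soluble copper elutes later on a resin suited to small peptides, and precipitate is largely retained. Colloidal copper or overlapping peaks could inflate the result, but carrying over a tenth of the surplus would only shift the ratio from 2.0 to about 1.8. The peptide-free control would reveal such carryover.

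Bound copper could also be lost on the column once the surplus is removed. However, dilution to tens of micromolar leaves the complex far above the concentrations at which it would dissociate, provided the buffer contains no strong Cu(I) chelator. Any loss of intact complex removes both components in proportion, and requantifying the recovered peptide corrects for it. Nitric acid then releases the copper, which ICP-MS counts regardless of oxidation state.

The analysis should therefore return about two peptides per copper, or roughly 0.5 Cu per peptide, in all three preparations. This reflects the stoichiometry of the complex, because the unused half of the added copper is left behind during size exclusion.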